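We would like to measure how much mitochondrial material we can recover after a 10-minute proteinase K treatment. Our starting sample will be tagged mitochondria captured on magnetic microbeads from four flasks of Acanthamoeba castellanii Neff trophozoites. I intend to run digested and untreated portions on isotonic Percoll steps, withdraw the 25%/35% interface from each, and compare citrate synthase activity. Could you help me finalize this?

That comparison would report a heavy loss on digestion while the main mitochondrial band was still in the tube. After brief proteinase K treatment, bead-purified Neff mitochondria band one step denser, at 35%/50%, and both membranes appear intact by electron microscopy.

Pour matched gradients with 2 mL of 50% Percoll under 2 mL of 35% and 4 mL of 25%, all containing 0.28 M sucrose. Wash out inhibitors, divide the sample, and hold both halves at about 20 °C for 10 minutes, with enzyme in only one. Chill both, add PMSF to 0.5 mM, and give them identical washes. Run the gradients in swinging buckets at about 42,000 g for 60 minutes at 4 °C.

Find the main band in each tube before you withdraw anything. Collect the two interfaces separately and assay citrate synthase in both, so that movement is not counted as loss. For your digested stock, plan on keeping about 2 mL from the lower interface.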